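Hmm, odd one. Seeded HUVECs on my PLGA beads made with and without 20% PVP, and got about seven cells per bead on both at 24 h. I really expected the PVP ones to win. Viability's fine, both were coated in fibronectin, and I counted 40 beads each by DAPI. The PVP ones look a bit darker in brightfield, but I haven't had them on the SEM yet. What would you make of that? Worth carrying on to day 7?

Yes, carry on to day 7. Equal counts at 24 hours are quite plausible and don't suggest anything went wrong. That time point mostly measures attachment, and any benefit from pores may only appear as the cells spread and divide. I'd consider these explanations, in this order.

1. Fibronectin has probably evened out the surfaces. HUVECs attach well to it on smooth or porous PLGA, and PVP itself isn't adhesive. To expose a difference, compare uncoated, lightly coated and fully coated beads after two to four hours.
2. The PVP beads may have much the same surface as the controls. Darkness suggests internal pores scattering light, but these can sit under a smooth skin. Put spare uncoated beads of both types on the SEM, including some fractured ones. If surface pores are tiny or absent and you used a single dichloromethane emulsion, check the oil-to-water ratio, since either too little or too much oil can cause that. Micron pores tend to form around 2–2.5% v/v, but this may vary with formulation, so compare batches from 1.5 to 3%. Then try more PVP or an ammonium bicarbonate double emulsion.
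3. Cell supply or space may have capped the count. If you added roughly ten cells per bead, both types captured most of them, so repeat with more cells and a shorter attachment time. If the beads are only about 50 µm across, seven spread cells could already cover them, and you'd need larger beads to compare growth.
4. You may be undercounting on the darker beads, which can hide nuclei on the far side. Check with a DNA assay on a known number of beads, including cell-free blanks.

I'd check the seeding ratio and bead diameters today, then do the SEM this week, as it tells you the most. Meanwhile, move the beads into fresh low-attachment wells so that cells on the plastic don't contribute, feed every two days, and sample on days 3 and 7. Add phalloidin and VE-cadherin staining, since coverage and junctions can differ even when counts match.

If the surfaces really differ and growth still matches across three independent experiments, accept that PVP adds little for HUVECs under these conditions.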